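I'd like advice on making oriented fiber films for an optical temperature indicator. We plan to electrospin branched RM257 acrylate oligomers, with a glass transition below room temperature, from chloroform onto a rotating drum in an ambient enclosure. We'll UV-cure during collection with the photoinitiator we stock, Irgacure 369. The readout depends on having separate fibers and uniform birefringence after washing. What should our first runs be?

Test collector temperature first, since staying cool can give worse mats with soft oligomers like these. When they are cured with thioxanthone and DBU, infrared warming improves fiber definition and mesogen alignment, though that is not established for your initiator.

Split one solution between two otherwise identical runs, one unheated and one with an infrared lamp keeping the drum near 50 °C. Wash the films in dichloromethane, then assess shape by electron microscopy and orientation separately by polarized microscopy. If the warmed film is poorer, try a lower temperature. If not, make your indicators with the lamp on.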